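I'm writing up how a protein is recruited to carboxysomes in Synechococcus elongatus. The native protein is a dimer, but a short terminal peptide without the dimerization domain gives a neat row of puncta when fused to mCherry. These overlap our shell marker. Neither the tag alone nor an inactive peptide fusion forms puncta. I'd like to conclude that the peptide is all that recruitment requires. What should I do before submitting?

Find out whether the puncta survive on a strictly monomeric tag. mCherry seems to pair weakly in bacteria and could be substituting for the domain you removed. Your controls show that the peptide is needed, but would look identical if pairing were needed too. Support for this effect is slim, and it may not occur in your cyanobacterium.

1. Swap mCherry for superfolder GFP V206R, preserving the linker and fusion end.
2. Make matched dimerizing fusions, one with alanine 206 and another with N149Y.
3. Image every tag alone, plus your full-length protein carrying the monomeric tag.
4. Check integrity and comparable abundance by immunoblot. In three cultures, count about 100 fluorescent cells each and report the proportion with carboxysomal puncta.

Should the monomeric fusion localize, your peptide needs no added dimerizer, although it may self-associate. Should only the dimerizing fusions localize while free tags stay diffuse, write "sufficient when dimerized" and try rescuing the monomeric version with a leucine zipper. If all three GFP fusions fail, report tag dependence without assigning a cause.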